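Leaving a reagent out removes everything it does, including what any similar material would do.

In yeast with disrupted sphingolipid synthesis, the membrane-binding protein α-synuclein forms spots, while soluble controls stay diffuse. This looks specific, yet an ordinary fluorescent protein also forms spots when given a membrane anchor. These cells mishandle membrane-targeted proteins generally.

Likewise, a shortened form of the enzyme HUWE1 builds chains of the small protein ubiquitin only when a carrier protein is added. Yet a carrier unable to hold ubiquitin can suffice, for unknown reasons. Both experiments need a control that lacks only the property under test.

**Exercise**

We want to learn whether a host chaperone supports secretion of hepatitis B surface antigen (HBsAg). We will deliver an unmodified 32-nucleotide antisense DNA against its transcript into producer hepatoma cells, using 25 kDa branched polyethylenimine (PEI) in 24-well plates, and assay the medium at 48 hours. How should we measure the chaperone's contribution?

**Solution**

The treatment introduces a material as well as a sequence, and materials have effects of their own. Here the sequence corresponds to α-synuclein's identity or the carrier's chemistry, and the complex to the membrane load or the carrier's presence. Omitting the complex could make an irrelevant chaperone look necessary.

Branched PEI with DNA of this length can lower secreted HBsAg by 50–60% without targeting anything, while viability and e antigen stay normal. PEI alone, naked oligonucleotide and PEI with plasmid all miss this.

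Use a non-targeting 32-mer complex matched for strandedness, backbone, dose and PEI-to-DNA ratio. Calculate 1 − T/C from the targeting (T) and control (C) signals, confirm that the chaperone transcript falls, and repeat with another carrier.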